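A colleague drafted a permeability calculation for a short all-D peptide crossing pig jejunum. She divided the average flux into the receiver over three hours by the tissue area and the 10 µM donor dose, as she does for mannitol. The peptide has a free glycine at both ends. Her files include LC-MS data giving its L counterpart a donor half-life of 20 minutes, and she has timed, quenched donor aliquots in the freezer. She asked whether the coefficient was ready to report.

The coefficient should wait, because the calculation assumes that the donor stayed at 10 µM. Making a peptide all-D leaves its achiral glycines unchanged, and brush-border enzymes can clip them from free ends regardless of the D-residues alongside. Caps, cyclization or D-residues at both ends would have made her assumption more defensible.

First, estimate the size of the problem. Doubling the L half-life gives a provisional 40 minutes. The fraction left after dosing is f = 2^(−t/half-life), or about 4% at three hours. Halving and doubling that half-life gives a range of roughly 0.2% to 21%.

Second, consider the denominator, which is the main correction. With first-order loss, the mean donor concentration is the dose multiplied by (1 − f)/(−ln f), here about 3 µM. Her coefficient could therefore be about threefold too low.

Third, assay the frozen aliquots. The twofold guess rests on sparse evidence and findings vary among labs, so her own samples must decide. Calibrate from 0.1 µM to above 10 µM, check sensitivity after the quench, and extend lower if late samples require it. Include several points from the first 80 minutes, running a pilot if these are missing. Fit ln(concentration) against time, look for bending, and obtain the half-life from −0.693/slope.

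Fourth, search for products missing either glycine or both. The L peptide's chief product may be minor here, so following it alone could hide cleavage. Rising fragments help distinguish digestion from uptake or adsorption. Any later activity work should test them together with the parent, since excess fragments can be inhibitory, though this may not matter at the levels formed.

Finally, divide the average flux of intact peptide by the area and the measured time-averaged donor concentration. Report that value alongside the donor loss.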